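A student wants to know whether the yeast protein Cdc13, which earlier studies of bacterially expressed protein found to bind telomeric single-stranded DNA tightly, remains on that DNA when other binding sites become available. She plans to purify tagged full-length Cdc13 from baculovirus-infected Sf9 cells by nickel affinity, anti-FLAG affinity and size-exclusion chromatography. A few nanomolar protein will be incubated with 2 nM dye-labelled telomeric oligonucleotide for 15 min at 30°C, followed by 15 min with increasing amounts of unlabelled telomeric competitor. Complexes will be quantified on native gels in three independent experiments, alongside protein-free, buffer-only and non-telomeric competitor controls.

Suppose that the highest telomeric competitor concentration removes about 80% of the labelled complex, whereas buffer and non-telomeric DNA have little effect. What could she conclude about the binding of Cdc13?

If the conclusion that Cdc13 leaves its DNA proved wrong despite clean controls, the fault would have to lie in something those controls cannot see. The buffer lane excludes simple decay of the complex, and non-telomeric DNA excludes a general effect of added nucleic acid. Every binding reaction, however, shares the same protein preparation.

That leads back to the expression host. Sf9 cells can phosphorylate proteins in ways that bacteria do not, and such modifications could conceivably loosen binding. To create the result, they would have to affect most of the active protein and turn a complex lasting well beyond 15 minutes into one that exchanges within that time, while preserving sequence-specific binding at a few nanomolar. Nothing here points to that. Cdc13 is also modified in yeast, so bacterial protein is not automatically the more faithful reference. Nor is there a contradiction to explain, since tight equilibrium binding permits turnover. As a rough illustration, a dissociation constant of 0.1 nM with an association rate of ten million per molar per second gives a half-life of about 12 minutes.

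The other shared step is the initial binding. If the labelled complex had not formed before the challenge, competitor could prevent binding and appear to reverse it. However, a tight binder at nanomolar concentrations should associate within seconds to a few minutes, so the 15-minute preincubation makes this an unlikely explanation for an 80% loss.

She can conclude that most of this purified Cdc13 does not remain on its original DNA when excess telomeric sites are offered: binding is sequence-specific and exchangeable within about 15 minutes at 30°C. The remaining 20% need not be a stable subpopulation, since finite competitor or incomplete exchange could account for it. The experiment does not distinguish spontaneous dissociation from competitor-assisted transfer, or establish residence time at telomeres in cells.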